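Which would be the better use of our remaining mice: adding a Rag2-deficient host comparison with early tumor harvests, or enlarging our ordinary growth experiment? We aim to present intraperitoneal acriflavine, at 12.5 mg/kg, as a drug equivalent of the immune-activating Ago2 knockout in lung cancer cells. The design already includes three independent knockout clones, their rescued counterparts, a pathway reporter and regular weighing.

Reviewers usually raise clonal artifacts, which your independent clones and rescues address. The larger gap is that you're equating interventions that act on different sets of cells. The broader one has extra routes to the same endpoint, and measuring that endpoint more precisely cannot tell you which it took.

Acriflavine reaches the immune system as well as the cancer, so a bigger growth experiment might only make you more confident in a false equivalence. The drug can clear all your controls and halve growth even in mice without T and B cells, where the knockout's advantage disappears. It can also lower tumor leukocytes about twofold while deletion raises them about threefold, possibly because it harms dividing immune cells. That evidence is narrow and other groups get varying results, so test it directly.

Choose the host comparison. For each intervention in each host, calculate R as mean tumor volume divided by the matching control mean, and test the intervention-by-host interaction on log volumes. Harvest around day five for CD45+ cells per milligram. Call the two equivalent only if both increase that count and both give R near 1 in deficient mice.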